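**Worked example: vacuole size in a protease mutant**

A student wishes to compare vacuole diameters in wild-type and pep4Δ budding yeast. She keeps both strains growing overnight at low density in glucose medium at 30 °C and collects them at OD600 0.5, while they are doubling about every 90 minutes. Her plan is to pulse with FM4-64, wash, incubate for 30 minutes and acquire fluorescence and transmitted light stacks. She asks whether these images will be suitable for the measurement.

The time needed to label a vacuole depends on the state of the culture. In early stationary phase, FM4-64 moves inward slowly enough that wild type needs a chase of about 3 hours. At that stage pep4Δ and atg15Δ cells take longer still, and each strain needs its timing worked out separately.

These cultures, however, are dilute and doubling every 90 minutes. They are in log phase, for which the ordinary 30-minute chase is appropriate. The pep4Δ genotype alone is no reason to adopt the stationary phase schedule, and three more hours would carry the cells through as many as two further doublings.

The student should therefore proceed as planned. She stains the strains side by side, removes the free dye and chases both for 30 minutes at 30 °C. After the routine check that the red rings coincide with vacuoles in transmitted light, she measures each vacuole in the plane where it is widest. She applies the same rule for multilobed vacuoles to both strains and compares mean diameters across independent cultures.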